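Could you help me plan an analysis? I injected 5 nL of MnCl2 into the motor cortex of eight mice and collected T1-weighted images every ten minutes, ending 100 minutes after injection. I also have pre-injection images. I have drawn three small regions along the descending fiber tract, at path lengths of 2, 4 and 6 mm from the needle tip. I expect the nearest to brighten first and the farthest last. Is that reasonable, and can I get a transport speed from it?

These images record Mn(II) entering neurons near the needle and moving down their axons, brightening tissue as it arrives. At roughly 5 mm/h, it would reach your regions after about 24, 48 and 72 minutes, plus some delay for uptake and detectable accumulation.

Distance becomes a poor guide when scans come long after arrival. Between 6 and 24 h, a small cortical deposit largely empties, so even brainstem targets can fade while nearer regions fed through relays keep gaining. Your series ends at 100 minutes, however. The source is still loaded, and you are watching first arrival along one tract. Go ahead and order the regions by distance.

Align and intensity-normalize the images, and express each region as a percent change from its pre-injection value. Define onset with one threshold above baseline noise for all regions. For each mouse, regress onset time on path length and take the reciprocal of the slope as the apparent speed. The 5 mm/h figure comes from optic nerve, so your tract may differ.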